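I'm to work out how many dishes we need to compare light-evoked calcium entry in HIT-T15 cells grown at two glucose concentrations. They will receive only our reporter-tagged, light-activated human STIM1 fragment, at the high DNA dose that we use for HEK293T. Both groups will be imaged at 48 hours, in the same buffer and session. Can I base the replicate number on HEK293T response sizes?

Day-to-day drift would be the standard objection, but both groups share each session.

What I'm really borrowing is a dose, for a protein that does nothing without a partner made by the cell. Wherever that partner's supply changes, a comfortable dose may become a surplus, and neither the mean response nor its scatter need carry over.

Here the partner is endogenous Orai. If our high dose gives weak responses, a calculation from HEK293T will call for too few dishes. Unequal expression between groups could even pass for a glucose effect.

I couldn't have deduced the direction, but it is known for this line: brighter HIT-T15 cells tend to give smaller calcium rises, despite the actuator's almost uniform success in HEK293T. The actuator-to-channel balance is probably responsible, since supplying matching Orai largely removes the dependence on expression.

So the replicate number waits for a pilot. I'll compare actuator alone with actuator plus human Orai1 on one transcript, keeping faint cells and nonresponders, and plot both resting calcium and the fractional rise at about 100 seconds against brightness. If the actuator alone gives a negative slope and Orai1 restores the bright cells, I'll adopt the paired construct and calculate replicates from its dish-to-dish variation.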